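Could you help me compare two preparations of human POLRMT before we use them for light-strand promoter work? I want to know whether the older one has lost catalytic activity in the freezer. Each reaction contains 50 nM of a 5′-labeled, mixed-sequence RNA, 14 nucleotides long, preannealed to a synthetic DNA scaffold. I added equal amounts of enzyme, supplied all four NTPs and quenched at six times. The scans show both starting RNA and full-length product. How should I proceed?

Analyze these as ordinary primer-extension time courses, and keep your present RNA.

The primer would be a concern if you were initiating at the promoter's three identical starting bases. In that setting a dinucleotide slips or makes a dead end, and you need the 5′-phosphorylated +1 to +3 trimer. Your RNA is already annealed in a defined register, so the enzyme bypasses promoter initiation altogether.

1. Subtract background and measure the full-length band and the whole lane, including unused RNA.
2. Multiply the full-length fraction by 50 nM to obtain product concentration.
3. Plot product against time for each preparation, and compare early slopes and final plateaus. If the first sample is already at the plateau, repeat with earlier quenches.
4. Repeat with independently assembled reactions, including a lower enzyme concentration, since excess enzyme can conceal an inactive fraction.

Consistently reduced extension by the older stock indicates lower activity on this scaffold. Matching curves support comparable elongation activity, although they do not test initiation with TFB2M and TFAM.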